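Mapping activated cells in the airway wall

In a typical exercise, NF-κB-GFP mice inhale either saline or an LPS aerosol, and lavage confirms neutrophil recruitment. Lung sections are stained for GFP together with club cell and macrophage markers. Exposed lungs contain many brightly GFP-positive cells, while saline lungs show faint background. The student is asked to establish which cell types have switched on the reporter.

The usual approach is to count cells in which GFP coincides with a lineage marker. Its weakness appears after mild sterile stimuli, such as clean carbon nanoparticles, when an inflamed lung may show no staining in any cell type. Responders must then be identified by qPCR of purified populations. Here the stimulus is LPS, a strong activator, and the experimental sections themselves carry a clear signal. Counting is therefore appropriate.

Image both groups with identical settings, selecting fields without viewing the GFP channel. Set the positivity threshold from saline lungs and sections lacking primary antibody, paying attention to macrophage autofluorescence. With the slides coded, identify cells by their lineage marker and then score GFP. For each mouse and cell type, divide the number of double-positive cells by the total number of marker-positive cells. Compare these fractions between groups, treating the animal as the replicate.

Report populations with a reproducible increase as having activated the reporter. Cell isolation is unnecessary for this question.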